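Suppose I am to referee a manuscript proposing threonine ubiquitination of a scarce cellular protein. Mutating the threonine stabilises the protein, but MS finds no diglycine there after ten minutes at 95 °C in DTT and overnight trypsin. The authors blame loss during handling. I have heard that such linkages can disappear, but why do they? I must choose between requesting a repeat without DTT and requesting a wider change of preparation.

I can name damaging conditions more firmly than I can explain this absence. DTT cleaves thioesters, but a threonine linkage would be an oxygen ester. Serine esters lose ubiquitin after ten minutes at 95 °C, or overnight at pH 8 and 37 °C, although abundant E2 conjugates remain identifiable after brief boiling and in-gel digestion. How threonine esters fare in this workflow is not established. Dropping DTT alone leaves both exposures in place, so I will request the wider change.

First, the authors should denature in SDS at room temperature without thiols, using TCEP if needed. They should avoid iodoacetamide, which can counterfeit diglycine.

Second, they need charged UbcH5c and its C85S mutant as standards. Each reaction takes 0.5–10 μM E2, 0.028 μM E1 and 0.2 μM ubiquitin in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP, for 30 minutes at 37 °C, with ATP-free controls.

Third, they should blot boiled and unheated portions of substrate and standards, avoiding heat wherever conjugates weaken. After in-gel trypsin digestion, they should search for +114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four. The wild-type standard must localise to cysteine.

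Fourth, failed standards call for troubleshooting. If only the substrate fails, lability stays possible, and they should test whether Arg-C Ultra and Lys-C, for three hours at pH 5 and 37 °C, recover the site.

Finally, they can seek depletion of the unmodified peptide by SILAC, separately digesting light high-molecular-weight and heavy unmodified bands, mixing, and normalising across the protein. A ratio that recovers in the mutant would implicate the threonine without identifying its modification.

I will recommend revision, with the linkage described as unresolved unless fragment spectra identify it.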